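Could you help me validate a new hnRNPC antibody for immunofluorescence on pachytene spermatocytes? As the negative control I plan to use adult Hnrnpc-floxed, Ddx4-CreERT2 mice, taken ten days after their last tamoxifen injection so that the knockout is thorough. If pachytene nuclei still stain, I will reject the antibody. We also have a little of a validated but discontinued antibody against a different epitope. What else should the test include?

Your negative control has to survive ten days without a protein it may need. In the corresponding Hnrnpa2b1 knockout, most spermatocytes are depleted two days after dosing, but deficient cells die by apoptosis. Within six days of the last dose, late pachytene cells have all but vanished and most remaining pachytene cells contain the protein. Should Hnrnpc behave similarly, a perfectly specific antibody would stain your knockout and you would throw it away.

Find suitable tissue with the older antibody first.

1. Fix testes from two or three knockouts and tamoxifen-treated controls at 0, 2, 4 and 6 days after dosing.
2. Stain for hnRNPC, SYCP3 and H1t, and stage the tubules with peanut agglutinin.
3. Count pachytene cells per tubule and score the hnRNPC-negative fraction at each meiotic stage. Add later days if depletion remains weak.

Day 2 suits Hnrnpa2b1, but let these counts set your date. Take the first day with plentiful, mostly negative pachytene cells, and test both antibodies on adjacent sections. Accept the new one if it stains controls and loses its signal where the older one does.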